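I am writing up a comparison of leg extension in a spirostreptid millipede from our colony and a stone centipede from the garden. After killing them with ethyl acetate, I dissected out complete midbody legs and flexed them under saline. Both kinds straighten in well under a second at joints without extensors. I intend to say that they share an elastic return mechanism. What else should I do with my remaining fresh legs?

Use them to find out whether the speed survives opening the leg. Your millipede's coxa may be narrow enough to hold hemolymph in, letting each flexion generate the pressure that undoes it. Equal speeds therefore need not mean a shared mechanism.

For both animals, look at the coxal opening and record several similar bends in order, watching for slowing that could reflect leakage. Then take off the coxa and repeat. Next, free one joint by transecting the segments on either side at their midpoints, keeping the ends unsealed. Wherever recoil persists, cut the ventral membrane but leave the dorsal hinge.

I would expect the millipede leg to need seconds without its coxa, and its lone joint to stay folded. If so, write that extension is probably driven mainly by pressure generated within the leg during flexion. The centipede joint should stay quick until its membrane is cut, supporting elasticity.

These expectations have only modest observational support. Torque-angle measurements at controlled pressures would check that injury does not explain the difference.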